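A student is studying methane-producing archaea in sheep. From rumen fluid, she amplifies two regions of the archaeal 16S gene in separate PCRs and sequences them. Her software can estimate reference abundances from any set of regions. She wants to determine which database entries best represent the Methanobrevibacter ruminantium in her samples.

**1. Must using both regions shorten her candidate list?**

No. The software fits read counts, expecting equal contributions wherever a reference amplifies. If one PCR favors her methanogen, references predicted to amplify only there can be added to soak up the difference. Sequencing errors can add others. Combining usually helps, but a sizable minority of species do better with one region. How often this happens in archaea is uncertain, so she must check.

**2. How should she find the most informative analysis?**

She should reconstruct the full community from each region separately and from both, with matching settings. For each output, she gathers all the species' groups of indistinguishable references, divides each frequency equally among the members, and scales the shares p to total one. She reports each run's ambiguity, exp(−Σ p ln p), and tentatively takes the least ambiguous list.

**3. What should follow if one region wins?**

She should look for lopsided regional counts and joint-run additions that amplify in only one region. A short list can still be wrong, so she should test it against the other region's reads and, if obtainable, an isolate's full-length Sanger sequence.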